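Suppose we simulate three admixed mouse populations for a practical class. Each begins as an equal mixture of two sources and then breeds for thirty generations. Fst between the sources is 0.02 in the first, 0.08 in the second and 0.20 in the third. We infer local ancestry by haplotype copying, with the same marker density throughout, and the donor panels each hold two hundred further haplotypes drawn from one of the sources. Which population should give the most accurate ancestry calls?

We should expect the third to do best. Fst can be a poor guide when the sources are unobserved and the available donors are about equally related to both, because the model can only tell sources apart through those donors. But look at where ours came from. They were drawn from the sources themselves, so any extra divergence appears directly in the panels. Date, proportions and panel size are also fixed. Go ahead and rank by Fst, then score the calls against the simulated truth as usual.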